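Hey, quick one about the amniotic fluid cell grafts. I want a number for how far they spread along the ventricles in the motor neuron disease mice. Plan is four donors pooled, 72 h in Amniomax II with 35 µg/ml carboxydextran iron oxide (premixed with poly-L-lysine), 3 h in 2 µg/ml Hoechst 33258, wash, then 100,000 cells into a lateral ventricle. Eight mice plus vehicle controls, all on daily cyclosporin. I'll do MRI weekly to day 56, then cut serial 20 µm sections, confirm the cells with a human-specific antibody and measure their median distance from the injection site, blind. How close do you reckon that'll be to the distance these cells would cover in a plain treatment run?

The main thing I'd weigh is whether the labels change the cells enough to alter where they end up. Heavy iron loading can reduce motility, and Hoechst binds DNA and can slow division. But 35 µg/ml with poly-L-lysine is an ordinary, generally tolerated iron dose, and your Hoechst exposure is modest and brief. More importantly, spread along the ventricles is mostly passive: the injection and cerebrospinal fluid flow carry the cells until they settle or stick, largely within hours to days. To move the median much, labelling would have to cause substantial clumping, altered adhesion or region-specific loss. A slight growth delay wouldn't do it, and roughly tens of picograms of iron at most adds only about a percent to a cell weighing a few nanograms. Just make sure you inject a viable, single-cell suspension, as usual.

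The other risk is that iron and Hoechst pass from dead graft cells to host cells, creating apparent spread. That could affect the later MRI scans, but your final number comes from cells confirmed with a human-specific antibody, so it shouldn't carry through.

I'd expect your median to be a good estimate of an unlabelled run with the same injection volume, rate and cyclosporin regimen, with any labelling effect probably smaller than the variation between mice. Go ahead as planned, take each mouse's median from antibody-positive cells, and report it as the distribution of the surviving graft at day 56.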